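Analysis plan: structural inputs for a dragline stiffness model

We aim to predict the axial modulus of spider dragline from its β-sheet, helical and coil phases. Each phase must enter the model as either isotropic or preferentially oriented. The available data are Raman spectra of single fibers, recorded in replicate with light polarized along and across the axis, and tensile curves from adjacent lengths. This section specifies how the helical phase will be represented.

The customary approach assigns helix orientation from amide I alone, but aligned α- and 3₁-helices have opposite polarizations there and can cancel. Wrongly entering them as isotropic could credit their directional stiffness to the sheets.

We will therefore fit both polarizations simultaneously across 1150–1750 cm⁻¹, with common peak positions and profiles and with relative intensities preserved. Heights will give P = (I∥ − I⊥)/(I∥ + I⊥) for the 1658, 1266, 1241 and 1416 cm⁻¹ bands. Replicates and perturbed refits will supply uncertainties.

The phase will be modeled as isotropic only if every one of these bands lies tightly around zero. It will be modeled as oriented if 1658 cm⁻¹ is near zero while 1266 and 1416 cm⁻¹ are clearly polarized, or if amide I and III have opposite signs. Any other outcome, including polarization confined to the sheet-contaminated 1241 cm⁻¹ band, will require running both models.

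These spectra cannot separate helix proportions from degree of alignment, so we will vary both and report a range of moduli. Cancellation is not widely established, and we will seek solid-state ¹³C NMR support for any inferred mixture.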